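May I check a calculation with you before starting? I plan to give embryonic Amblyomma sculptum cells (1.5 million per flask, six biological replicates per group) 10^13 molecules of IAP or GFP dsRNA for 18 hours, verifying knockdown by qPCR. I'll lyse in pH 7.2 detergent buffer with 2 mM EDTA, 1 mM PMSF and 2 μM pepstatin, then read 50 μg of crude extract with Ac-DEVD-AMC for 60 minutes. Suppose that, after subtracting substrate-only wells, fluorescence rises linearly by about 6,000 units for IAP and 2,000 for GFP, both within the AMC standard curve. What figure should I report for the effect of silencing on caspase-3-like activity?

The rises are linear, blank-corrected, within the standard curve and obtained from equal protein over equal times. Their ratio is therefore a ratio of cleavage rates, 6,000/2,000 = 3.

If that figure proved misleading despite good knockdown and clean blanks, the unseen step would be the identity of the enzyme releasing AMC. Substrate-only wells contain no extract, and qPCR says nothing about proteases. EDTA, PMSF and pepstatin suppress metalloproteases, many serine proteases and aspartic proteases, but leave cysteine cathepsins, legumain and the proteasome largely available.

For these enzymes to create the effect, they would have to supply the extra 4,000 units specifically after IAP silencing. That is unlikely. The lysosomal enzymes generally work poorly at pH 7.2, DEVD strongly favours executioner caspases, and the GFP group controls for exposure to dsRNA. Loss of an apoptosis inhibitor also provides a direct reason for caspase activity to rise.

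A shared background, for example from the proteasome, is more plausible and would make the ratio understate the change in caspases themselves. As an illustration, 500 such units in each group would make the underlying ratio about 3.7, and 1,000 would make it 5. This would matter for a claim about one particular enzyme, but caspase-3-like activity is conventionally defined by DEVD cleavage, which is what is being measured. Parallel wells with Ac-DEVD-CHO would support the attribution if a narrower claim were wanted.

The figure to report is an approximately threefold caspase-3-like (Ac-DEVD-AMC-cleaving) activity relative to the GFP dsRNA control, equivalent to a 200% increase, with its uncertainty calculated from the six biological replicates. The underlying rates are about 2.0 and 0.67 fluorescence units per minute per microgram of protein, which the standard curve can convert to amounts of AMC.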